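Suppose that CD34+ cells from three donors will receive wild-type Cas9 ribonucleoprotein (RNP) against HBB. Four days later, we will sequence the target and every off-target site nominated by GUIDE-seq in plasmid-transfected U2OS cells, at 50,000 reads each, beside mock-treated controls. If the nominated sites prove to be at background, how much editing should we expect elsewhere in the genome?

Notice that one system chooses where to look, while another is being judged. Whatever the first overlooks is never measured in the second. Harsher conditions in the first don't close this gap, because more events overall need not mean the same events.

Here, plasmid expression generally causes more off-target editing than RNP, but GUIDE-seq's tag can miss infrequent breaks. Sites can also rank differently in CD34+ cells, possibly through differences in chromatin, repair or delivery. Answering "none" therefore risks overstating specificity.

The amount cannot be inferred from this design. Every GUIDE-seq hit can be negative in primary cells while sites found only by prediction carry a few tenths of a percent indels, though how often this happens is unknown. To find out, run a homology search allowing three mismatches in the 19 PAM-proximal bases, merge the two lists, and deep-sequence every site in the edited CD34+ cells and their controls.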